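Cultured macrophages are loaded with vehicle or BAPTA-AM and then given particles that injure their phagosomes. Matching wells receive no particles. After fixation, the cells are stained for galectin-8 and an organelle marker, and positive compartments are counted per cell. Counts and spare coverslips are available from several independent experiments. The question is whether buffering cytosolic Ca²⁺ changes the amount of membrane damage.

A punctum appears only when a membrane breaks and the marker is recruited. Roughly,

count = background + N × p,

where N is the number of injured compartments and p is their probability of being labelled. Subtracting uninjured controls leaves N × p, so comparing arms measures damage only if p stays constant.

Galectin-8 recruitment can require local Ca²⁺ leakage. BAPTA-AM can therefore push p towards zero while N holds or rises, and normalising cannot recover N.

You need a marker whose recruitment survives chelation, so co-stain for galectin-3 and segment it independently. For vehicle, BAPTA-AM and an equimolar arm of the slower chelator EGTA-AM, calculate

ΔD = mean D(injured) − mean D(uninjured),

where D counts all galectin-3-positive compartments per cell. Compare ΔD paired by experiment, and report galectin-8 separately as a response.

Galectin-3 favours extensive damage, so use preloaded dextran release for small lesions or if both markers fall. The galectin-8 dependence is known from immunostained human macrophage phagosomes, and its mechanism is unsettled. Look for it as galectin-3-positive compartments lacking galectin-8 under chelation.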